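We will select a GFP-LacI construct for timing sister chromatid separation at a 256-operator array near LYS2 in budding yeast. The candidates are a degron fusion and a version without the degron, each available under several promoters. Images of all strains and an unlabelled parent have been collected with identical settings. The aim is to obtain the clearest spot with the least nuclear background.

Stable protein under a weak promoter will be the default. Ranking strains by background alone would mislead, because degrading bound LacI acts as an extra off-rate: Kd,app = (koff + kdeg)/kon. Below saturation, degron spots may be an order of magnitude dimmer at equal background.

Each variant will be analysed separately. After correcting for autofluorescence, we will integrate each background-subtracted spot and its surrounding nuclear ring. The spot plateau will be assigned 512 molecules, giving free concentration C = 512 × (ring/plateau)/(ring area × depth of field × Avogadro's number). We will fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ) with variable n, reporting only an upper bound if all cells are saturated. The weakest promoter giving near-saturation will be selected.

Calibration will be checked against a shorter array and tagged proteins of known abundance, since an underfilled plateau inflates Kd,app. The brightness ratio between variants will be measured at matched background. It will not be inferred from half-life, because evidence is limited to one degron and direct interference remains possible.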